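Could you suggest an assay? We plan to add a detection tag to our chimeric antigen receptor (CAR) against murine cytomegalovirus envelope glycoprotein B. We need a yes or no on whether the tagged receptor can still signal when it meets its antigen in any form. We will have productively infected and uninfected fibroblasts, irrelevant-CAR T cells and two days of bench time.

The obvious readout, secreted cytokine, merges responses to several sources, and such totals exaggerate any one source to which they are attributed. Mouse telomere fragments similarly overstate telomere length by including adjacent DNA, though they still rank samples correctly within a strain. In your wells, free virions may well trigger the CAR, which would undermine a claim about recognising infected cells. But you are asking only whether the receptor signals. Glycoprotein B on a virion answers that as well as glycoprotein B on a fibroblast.

Run an ordinary coculture, then. Put tagged-CAR and irrelevant-CAR T cells on infected and uninfected fibroblasts, and measure IFN-γ at 24 hours. If it rises only with the tagged CAR in infected cultures, record that the receptor still signals in response to antigen.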